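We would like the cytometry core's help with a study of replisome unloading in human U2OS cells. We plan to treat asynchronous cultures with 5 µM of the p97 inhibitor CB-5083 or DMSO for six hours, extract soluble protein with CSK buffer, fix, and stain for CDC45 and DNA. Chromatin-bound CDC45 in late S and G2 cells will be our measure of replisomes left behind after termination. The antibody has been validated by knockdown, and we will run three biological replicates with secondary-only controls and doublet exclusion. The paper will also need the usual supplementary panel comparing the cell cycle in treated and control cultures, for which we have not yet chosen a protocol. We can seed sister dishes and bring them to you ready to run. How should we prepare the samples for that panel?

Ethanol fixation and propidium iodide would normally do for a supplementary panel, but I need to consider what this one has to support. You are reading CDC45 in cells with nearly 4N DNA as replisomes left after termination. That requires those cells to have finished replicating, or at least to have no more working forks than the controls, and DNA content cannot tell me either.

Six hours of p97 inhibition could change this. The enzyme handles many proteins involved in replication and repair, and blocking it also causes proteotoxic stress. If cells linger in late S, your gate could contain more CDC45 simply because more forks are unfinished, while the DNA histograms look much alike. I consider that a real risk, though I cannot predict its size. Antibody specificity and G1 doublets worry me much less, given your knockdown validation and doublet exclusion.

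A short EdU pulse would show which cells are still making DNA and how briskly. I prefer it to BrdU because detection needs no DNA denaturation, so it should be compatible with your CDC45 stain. But would any snapshot at six hours show that the cells had kept cycling? Phase fractions depend on the relative time spent in each phase. If p97 inhibition slows them all, the fractions could stay put while almost nothing moves. A dim final pulse would warn of reduced synthesis, but would not tell me whether cells stopped in the first hour or the last.

The sister dishes let us measure movement directly. Before adding any drug, label them with 10 µM EdU for 30 minutes and collect a starting sample. Wash out the label, add CB-5083 or DMSO, and collect both arms at three and six hours, alongside each replicate. Bring them fixed without extraction, permeabilised, and stained for EdU and DNA.

I would plot the DNA content of the EdU-positive cells at each time. In DMSO they should approach 4N, with some eventually reappearing in G1. Similar progress in CB-5083 would support your interpretation, whereas a lag would mean that the CDC45 signal may mix stalled replisomes with terminated ones.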